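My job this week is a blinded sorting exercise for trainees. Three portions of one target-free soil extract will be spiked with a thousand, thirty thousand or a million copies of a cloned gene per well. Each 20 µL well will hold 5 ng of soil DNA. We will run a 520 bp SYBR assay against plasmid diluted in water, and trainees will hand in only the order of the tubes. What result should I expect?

The reference will be almost free of DNA while the unknowns are full of it. With a product this long, that can leave the standards amplifying less efficiently, possibly through adsorption, and push sample estimates upward. It may well happen on our plate.

Could it change the order, though? All three tubes have the same background, so they should amplify alike, and more target will cross the threshold sooner. One shared standard curve, even a biased one, always assigns more copies to an earlier crossing.

I expect the correct ranking, with roughly five to seven cycles between neighbouring tubes. I will use our normal mix and standards, and mark the submitted order against the key.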